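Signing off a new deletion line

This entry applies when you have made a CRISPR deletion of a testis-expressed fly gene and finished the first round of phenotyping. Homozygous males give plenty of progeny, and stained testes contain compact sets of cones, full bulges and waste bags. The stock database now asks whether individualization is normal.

Most people would enter "normal" straight away, but these signs can conceal failure in about half the cysts. Nobody knows how commonly they do.

1. Obtain electron micrographs from several mutant and control males, because cones can move without enclosing anything while successful cysts maintain fertility.
2. Select central cysts with dark major mitochondrial derivatives, because immature cysts naturally share cytoplasm.
3. Score individual membranes and cytoplasm removal separately, because wrapped spermatids can retain cytoplasm.
4. Sign off only when both per-male scores match controls within a previously agreed margin, since either defect counts.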